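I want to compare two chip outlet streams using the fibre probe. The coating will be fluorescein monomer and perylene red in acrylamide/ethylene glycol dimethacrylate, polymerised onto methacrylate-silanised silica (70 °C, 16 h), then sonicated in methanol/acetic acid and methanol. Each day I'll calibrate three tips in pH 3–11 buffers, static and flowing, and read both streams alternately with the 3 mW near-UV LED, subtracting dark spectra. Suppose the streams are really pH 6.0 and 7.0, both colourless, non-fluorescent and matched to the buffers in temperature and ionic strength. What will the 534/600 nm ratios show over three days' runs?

Fluorescein supplies the 534 nm signal and brightens as it converts to its dianion, with a pKa near 6.4 in water that may shift somewhat in the polymer. Perylene red supplies a largely pH-insensitive reference at 600 nm, so the ratio cancels most changes in LED output and light coupling. The fluorescein is copolymerised into a crosslinked network anchored to the silica, while the perylene dye is trapped and barely soluble in water. Sonication should remove most loose material beforehand.

Could repeated acid, alkali and flow alter the coating enough to confuse the streams? Prolonged strong alkali can attack ester and siloxane bonds, but brief calibration dips at pH 11 are mild, and the measurements themselves are near neutral. Any slow change is absorbed by each day's calibration, and alternating readings expose both streams to almost the same drift. To hide the difference, the coating would have to change between consecutive readings by as much as a whole pH unit's response, which is implausible here. The streams add no colour or fluorescence, and they match the buffers in temperature and ionic strength.

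The pH 7.0 stream should therefore give a clearly higher 534/600 ratio than the pH 6.0 stream on every tip, on all three days. Absolute ratios may differ between tips and creep slightly between days, but each day's curves should return values close to 6.0 and 7.0.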